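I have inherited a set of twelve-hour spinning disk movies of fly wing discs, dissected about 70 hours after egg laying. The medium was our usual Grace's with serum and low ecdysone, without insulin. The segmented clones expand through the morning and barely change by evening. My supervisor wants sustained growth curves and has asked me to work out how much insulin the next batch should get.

An explant's growth curve reflects its medium as well as its own capacity to grow. Ours was designed around older discs, and insulin is only one thing the larva provided. Larvae also secrete deaminases that destroy extracellular adenosine, an inhibitor of fly cell proliferation. An insulin series would leave that possibility untested.

So my first change will be adenosine deaminase at 8.3 ng/ml. For 10 ml of medium, I need 8.3 µl of freshly diluted 10 µg/ml enzyme. I will divide siblings between enzyme and vehicle as I dissect, leaving a few of each off the microscope as phototoxicity controls. Methoprene stays out because it is reported not to help.

I will count late mitoses and plot hourly rates from clone volumes, using ln(V₂/V₁)/(t₂ − t₁), because a whole-movie average would conceal the slowdown. The advice rests on qualitative experience, so I cannot promise how large any improvement will be. More sustained growth would implicate our medium. Otherwise, insulin gets its turn, along with oxygen and compression.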